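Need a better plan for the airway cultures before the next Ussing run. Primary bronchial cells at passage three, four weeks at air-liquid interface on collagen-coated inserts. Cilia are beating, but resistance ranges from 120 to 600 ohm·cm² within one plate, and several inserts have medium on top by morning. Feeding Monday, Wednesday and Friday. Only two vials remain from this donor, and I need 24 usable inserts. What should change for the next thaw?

I'd focus on getting a healthy, fully confluent layer before airlift, since overnight flooding suggests gaps.

1. Thaw one vial into PneumaCult-Ex Plus, harvest at 70 to 80% confluence, and seed at the earliest passage possible. Freeze the surplus.
2. Seed 36 collagen IV-coated inserts at about 150,000 to 250,000 cells/cm², remixing frequently.
3. Airlift only when completely confluent, removing apical fluid daily at first.
4. Feed every 48 hours, including weekends, and wash mucus off weekly with warm PBS containing calcium and magnesium.
5. At four weeks, choose dry inserts with similar blank-subtracted resistances, ideally above 300 ohm·cm².

Before thawing, map the leaky inserts. Edge clustering suggests evaporation, so fill spare wells with PBS, while scratches suggest pipette damage. If leaks recur, test for mycoplasma before using the last vial.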